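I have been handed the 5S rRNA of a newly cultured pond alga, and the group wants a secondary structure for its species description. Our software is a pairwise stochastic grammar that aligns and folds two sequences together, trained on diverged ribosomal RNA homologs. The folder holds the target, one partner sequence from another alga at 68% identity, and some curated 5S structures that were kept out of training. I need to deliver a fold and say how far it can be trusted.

My first thought is about what the grammar has learned. Trained on diverged homologs, it may treat conservation as a sign of pairing. If I gave it two identical sequences, even the loops would be perfectly conserved, and it could add pairs without finding any more correct ones. I would then expect the sensitivity of single-sequence folding with a lower positive predictive value (PPV), and I would fold the target alone.

But this partner is 68% identical. About a third of the positions differ, so conservation is informative and compensatory changes have room to appear. That is the kind of input the model was trained on, and it lies well within the preferred range of about 55–80%. The ordinary pairwise run is the right one.

First, I will align and fold the target with its partner, take the most probable parse, and extract the target's base pairs.

Second, to estimate reliability, I will choose pairs of similar identity from the curated set and run them with the same settings. In each pair I will score only the sequence designated as the target.

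Third, I will fold those same targets with the parent single-sequence grammar, trained on the same structures, so that any difference cannot be blamed on different training data.

Fourth, I will report two numbers for each grammar. Sensitivity is correct pairs divided by reference pairs, and it tells the group how much of a true structure we tend to recover. PPV is correct pairs divided by predicted pairs, and it tells them how much of the drawing to believe.

I expect the partner to improve both, and the curated set will show whether it does for our model. I see no reason to look for another partner or to prune the predicted pairs.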